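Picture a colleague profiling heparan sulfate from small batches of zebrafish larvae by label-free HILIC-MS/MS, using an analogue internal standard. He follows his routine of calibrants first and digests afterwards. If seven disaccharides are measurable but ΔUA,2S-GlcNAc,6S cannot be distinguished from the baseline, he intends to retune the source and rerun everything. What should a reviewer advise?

Retuning is premature. With spiked pure standards, this disaccharide can become unmeasurable before even the trisulfated one, probably because of background from the internal standard. His larval assay may share that problem.

Before any concentrated calibrant, he should inject solvent and then the working spike alone, comparing every channel. Signal only with the spike makes less spike or another lot the first thing to try. Signal in both suggests carry-over or contamination. He should retune only if both are clean and a 0.025 pmol standard is weak even unspiked.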